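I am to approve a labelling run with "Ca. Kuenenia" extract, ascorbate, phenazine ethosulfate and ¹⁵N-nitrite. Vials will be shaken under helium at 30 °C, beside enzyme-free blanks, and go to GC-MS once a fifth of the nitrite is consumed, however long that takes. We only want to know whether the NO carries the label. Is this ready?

The agitation makes me pause, because a step meant to move gas can also affect the reaction that makes it. In these extracts, shaking has been seen to lower activity, for unknown reasons, even though extra headspace helps. A specific activity from these vials could come out low.

To mislead me, though, that loss needs a conclusion that rests on speed, or on detecting product by a deadline. We sample at a fixed conversion and ask which isotope is in the NO. A slower vial will get there later, but its nitrogen will come from the same source. I will approve the run as written, shaker included.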